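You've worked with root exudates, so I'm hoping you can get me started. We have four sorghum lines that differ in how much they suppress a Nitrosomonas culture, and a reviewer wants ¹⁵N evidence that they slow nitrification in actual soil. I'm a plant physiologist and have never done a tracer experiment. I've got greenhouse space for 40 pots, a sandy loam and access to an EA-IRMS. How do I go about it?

Use ¹⁵N nitrate pool dilution, which measures gross nitrification despite differences in nitrate consumption. Grow the four lines plus an unplanted control in eight randomized blocks for six to eight weeks, with modest ammonium feeding to encourage inhibitor release.

At harvest, mix 100 g of fresh root-zone soil per pot with ammonium sulfate (20 mg N/kg) and potassium nitrate (2 mg N/kg, 10 atom% ¹⁵N). Hold at 25 °C and 60% water-holding capacity, extracting half after 15 minutes and half after 24 hours with 1 M KCl.

Measure nitrate, remove ammonium with magnesium oxide, then add Devarda's alloy and diffuse onto acidified disks, aiming for 50 µg N for the EA-IRMS. The Kirkham and Bartholomew equation gives the rate.

Practice on spare soil first, checking diffusion recovery with standards.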